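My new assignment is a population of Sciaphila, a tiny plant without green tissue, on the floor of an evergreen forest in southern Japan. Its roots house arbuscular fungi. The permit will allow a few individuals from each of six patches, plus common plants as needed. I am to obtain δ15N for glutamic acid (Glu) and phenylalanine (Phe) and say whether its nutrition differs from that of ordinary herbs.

Most people would start by putting the two readings into the trophic position equation. I'd expect that to give 1 or below, even for a plant entirely supported by fungi. Such plants run some 10‰ above their neighbours in Glu and Phe alike, and an equation built on the gap between them cannot see it.

So the common plants are essential. At each patch I'll mark out 2 × 2 m and gather several autotrophs along with the Sciaphila. Grinding whole individuals would give me more material, but their colonised roots could obscure the Phe signal, so I'll keep to fungus-free shoots. I'll also try to match organs and stages, a sensible precaution of unproven benefit.

My spreadsheet needs separate Glu and Phe columns, each holding ε = δ15N(Sciaphila) − mean δ15N(patch autotrophs). Neither will tell me whether the nitrogen came in organic form.

If both lie far outside the reference spread, I'll describe them as consistent with fungal nitrogen. If only one does, or the excess is just a few per mil, I'll call it tentative and resample with matched tissues.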